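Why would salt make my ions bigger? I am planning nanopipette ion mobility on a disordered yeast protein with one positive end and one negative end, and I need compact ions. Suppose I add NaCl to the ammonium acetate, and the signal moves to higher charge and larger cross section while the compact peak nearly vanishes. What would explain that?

Acetylated α-synuclein, another disordered chain with oppositely charged ends, does this when sprayed from nanopipettes. There, the direction with NaCl reflects expansion in solution and is not set by sodium adducts. Salt probably screens attraction between the ends, though it may also affect charging. Even extra ammonium acetate can enlarge the cross section.

Your yeast protein may be expanding too, but you would need diffusion NMR or X-ray scattering to say so. Start with 20 mM ammonium acetate without NaCl, run one saltier sample alongside, and stay low unless that sample gives more compact ions.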